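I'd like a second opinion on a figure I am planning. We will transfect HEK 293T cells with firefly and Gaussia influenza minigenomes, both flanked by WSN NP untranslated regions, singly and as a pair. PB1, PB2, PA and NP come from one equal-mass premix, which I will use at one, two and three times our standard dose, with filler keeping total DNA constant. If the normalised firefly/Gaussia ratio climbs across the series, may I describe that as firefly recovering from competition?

Yes, you can read the ratio that way. It misleads in this assay when the polymerase plasmids go up while NP stays fixed. Raw expression then falls, especially for firefly, even as the ratio moves towards balance.

Your premix contains NP, so every increase in polymerase brings a matching increase in NP. In these cells, with these reporters, raising all four plasmids together increases raw firefly expression, and the ratio tracks that increase.

For each premix dose, divide firefly by Gaussia in the paired wells. Divide that result by the firefly/Gaussia ratio from the single-reporter wells at the same dose. A value of one means that sharing cells leaves the balance between the reporters unchanged. A value that rises but stays below one means that firefly has regained part of its share.

Run the three doses as planned and plot the normalised ratio against the amount of premix. Describe an upward trend as recovery of firefly expression, calling it partial if the curve stays below one.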